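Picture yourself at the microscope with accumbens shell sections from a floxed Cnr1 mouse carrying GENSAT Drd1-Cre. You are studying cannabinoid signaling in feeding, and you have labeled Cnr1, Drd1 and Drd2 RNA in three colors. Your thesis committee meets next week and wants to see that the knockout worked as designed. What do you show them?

Those dots reflect each neuron's past, since recombination is permanent, plus whatever else the probe binds. Adult identity therefore guarantees little. This driver can empty most shell D2 neurons of a target message too, although the evidence covers one gene and the cause is unproven. Meanwhile, perhaps a fifth of null cells can look positive.

So stain Cre-negative and germline-null brains alongside yours. For each neuron type, subtract the null's positive fraction from both the conditional's and the Cre-negative's, then divide the first difference by the second. Show your committee both answers. Selective deletion means about zero for D1 and one for D2.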